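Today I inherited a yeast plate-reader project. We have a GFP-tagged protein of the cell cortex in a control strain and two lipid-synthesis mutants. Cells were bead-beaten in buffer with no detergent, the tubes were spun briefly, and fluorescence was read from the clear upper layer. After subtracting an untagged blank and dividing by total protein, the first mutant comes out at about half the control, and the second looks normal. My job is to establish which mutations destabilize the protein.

A quick report would call the first mutant unstable and the second unaffected, and both calls could be wrong. The reader saw only what stayed up during the spin. Cortical proteins can sediment with membranes at very low speed, and a mutation can change that share. Extra pelleting could produce the whole twofold drop, while reduced pelleting could hide a real loss. More wells would fix neither.

1. I need uncleared totals above all. I will break equal numbers of cells, boil the entire homogenate in SDS sample buffer, and blot for GFP. A blot suits this job because turbidity disturbs fluorescence readings and boiling in SDS destroys the fluorescence.
2. I will bead-beat matched cultures in the original buffer and check breakage under the microscope, since intact cells also pellet. After saving input, I will immediately spin as before and note the g-force.
3. I will resuspend each pellet to its supernatant's volume, boil the samples in sample buffer, and load equal volumes. Matching protein mass would misrepresent the split.
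4. I will confirm that the pellet signal P plus the supernatant signal S approximates the equivalent input, then calculate p = P/(P + S).
5. Provided my normalizer partitions alike across strains, I expect the mutant-to-control supernatant ratio to equal the total ratio × (1 − p_mutant)/(1 − p_control).
6. Should smaller membranes matter, I will add successively faster spins, with matched volumes and compartment markers.

I cannot predict p for this protein, so each strain needs its own measurement from independent cultures. A lower total with unchanged p means less protein, whereas higher p with an undiminished total means redistribution. I may find both. Any shift calls for imaging against a membrane marker, because pelleting does not prove correct recruitment. Degradation assays can wait until a total actually falls.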